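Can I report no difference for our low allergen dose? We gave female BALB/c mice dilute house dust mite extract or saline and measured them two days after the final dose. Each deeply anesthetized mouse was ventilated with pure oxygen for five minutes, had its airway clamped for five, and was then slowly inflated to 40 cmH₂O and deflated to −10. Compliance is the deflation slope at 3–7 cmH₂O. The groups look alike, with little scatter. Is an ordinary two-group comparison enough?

How much compliance an allergic mouse appears to lose depends on the maneuver used to measure it. Oscillometry and loops that begin with air in the lungs can show only a few percent when a full-range curve from degassed lungs would show about 35%. Had your numbers come from those smaller maneuvers, similar group means would have left the question open.

Your oxygen and clamping steps degassed the lungs, though, and you then covered the whole pressure range. You already have the sensitive measurement, so go ahead with the ordinary comparison.

1. Do the routine trace checks for leaks and incomplete gas absorption, applying the same exclusion rules to both groups.
2. Keep one value per mouse, C = ΔV/ΔP, fitted over your 3–7 cmH₂O deflation window.
3. Subtract the saline mean from the exposed mean and run Welch's t test. The standard error is √(s₁²/n₁ + s₂²/n₂), where s and n are each group's standard deviation and size.
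4. Calculate the 95% confidence interval as the difference ± t × standard error, using the critical t for Welch's degrees of freedom. Divide the difference and its limits by the saline mean and multiply by 100 for approximate percentages.
5. Report the estimate and interval, together with the maneuver, dose, and time since exposure.

If the interval includes zero and excludes any loss large enough to matter for your question, you can say that this dose produced no meaningful reduction in full-range compliance at two days. If it still includes an important loss, say that the estimate is too imprecise to decide, as you would for any outcome.

Keep the conclusion to baseline compliance, since you haven't tested airway responsiveness. You don't need another maneuver to support it.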